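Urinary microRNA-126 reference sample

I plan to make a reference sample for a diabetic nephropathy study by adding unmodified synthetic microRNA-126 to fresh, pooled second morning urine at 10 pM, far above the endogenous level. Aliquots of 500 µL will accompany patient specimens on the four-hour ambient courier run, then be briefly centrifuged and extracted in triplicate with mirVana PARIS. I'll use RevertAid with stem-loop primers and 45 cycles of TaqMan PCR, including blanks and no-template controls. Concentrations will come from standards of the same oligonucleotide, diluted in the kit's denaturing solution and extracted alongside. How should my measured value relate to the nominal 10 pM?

I have the same oligonucleotide in the reference and the standards, and both go through extraction, reverse transcription and PCR, so losses in those steps should largely cancel. What differs is their history. The standards go straight into denaturant, which inactivates ribonucleases, while the reference spends four hours in untreated urine at ambient temperature.

Could enough be degraded to matter? Urine is rich in active ribonucleases of the RNase A family. Endogenous urinary microRNA can survive reasonably well because what remains is sheltered in vesicles or bound to proteins such as Argonaute. An unmodified synthetic strand does not acquire that protection on mixing, and a single cut will generally remove it from the stem-loop assay. To retain even half, I would need a half-life of four hours, whereas my rough expectation for naked RNA in urine is minutes or less. Even a generous twenty-minute half-life leaves only one part in about 4,000. Nor does 10 pM help, since that is far too little to saturate the enzymes.

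I also wonder about urine inhibitors or poorer extraction from urine. Those could cause a modest further shortfall, but after column purification they should be minor beside the degradation. And I can't use the spike's loss to correct the patient results, because their protected microRNA does not decay at the same rate.

So I expect a value orders of magnitude below 10 pM, probably near the pool's endogenous level or the detection limit, even with good standards and clean blanks. For a reference that reads near nominal, I would mix the urine with denaturing solution before adding the oligonucleotide. To mimic patient specimens in transit, I would use pooled urine with endogenous or vesicle-enclosed microRNA-126 and assign its value by measurement. Comparing unspiked urine with aliquots spiked before and after denaturation would confirm the loss.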